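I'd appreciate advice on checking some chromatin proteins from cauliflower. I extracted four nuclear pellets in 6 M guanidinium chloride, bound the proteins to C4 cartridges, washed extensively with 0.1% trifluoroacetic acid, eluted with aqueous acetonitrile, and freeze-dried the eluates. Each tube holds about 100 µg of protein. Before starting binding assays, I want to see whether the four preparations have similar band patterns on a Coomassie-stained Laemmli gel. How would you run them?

Guanidinium causes trouble when it is still in the sample at loading, where it precipitates dodecyl sulfate and spoils stacking. Such samples can be equalized near 3 M and started at 80 V, with a well flush and buffer change once precipitate forms and the dye enters the stacker. Your cartridge washes have already removed the salt while the proteins stayed bound, so a standard gel is the right choice.

1. Dissolve each preparation in 50 µL of water or low-salt buffer, confirm that it dissolves fully, and measure the protein.
2. Bring 15 µg of each to 16 µL and add 4 µL of 5× Laemmli buffer. If leftover acid turns the dye yellow, add a little Tris base until it is blue.
3. Heat at 95 °C for five minutes, spin briefly, and load beside a ladder. A 15% gel suits histones and other small proteins.
4. Run without interruption at your usual settings, then stain.

Compare band positions and relative intensities to judge whether the preparations agree.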